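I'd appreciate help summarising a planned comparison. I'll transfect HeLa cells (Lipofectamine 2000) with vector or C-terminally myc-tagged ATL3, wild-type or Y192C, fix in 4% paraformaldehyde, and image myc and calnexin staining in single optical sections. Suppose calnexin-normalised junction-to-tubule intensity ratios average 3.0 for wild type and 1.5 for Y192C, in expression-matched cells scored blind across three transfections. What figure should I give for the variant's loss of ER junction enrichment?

The figure depends on what no enrichment looks like on your scale. Calnexin normalisation accounts for the extra ER at a junction, so a protein distributed just like calnexin would score 1.0. Wild type is therefore 2.0 above that baseline and Y192C is 0.5 above it, retaining a quarter of the excess. The ratio itself halves, but calling that a 50% loss of enrichment would understate the change, since even complete loss would register as only 67%.

I did consider whether the myc tag could alter targeting. It is small and identical on both constructs, and it leaves the GTPase domain and membrane anchor intact. It might shift the absolute values, but to create this difference it would have to affect Y192C much more than wild type, and there is no particular reason to expect that. Your expression matching also deals with the likelier artefact of excess protein spilling into tubules.

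The other consideration is that Y192C can make the ER less branched. Having fewer junctions does not in itself lower the intensity ratio at those remaining, but mistaking tubule crossings for junctions would. If crossings score about 1.0, they would need to make up roughly three quarters of your mutant measurements to explain the whole drop. That is unlikely if you select clear peripheral three-way junctions in the calnexin channel.

I would report a 75% loss of junction enrichment above baseline, calculated as (3.0 − 1.5)/(3.0 − 1.0), and give the ratios alongside it. You could write: "The calnexin-normalised junction-to-tubule ratio of ATL3-myc fell from 3.0 for wild type to 1.5 for Y192C, a 75% reduction in enrichment above the no-enrichment value of 1.0."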